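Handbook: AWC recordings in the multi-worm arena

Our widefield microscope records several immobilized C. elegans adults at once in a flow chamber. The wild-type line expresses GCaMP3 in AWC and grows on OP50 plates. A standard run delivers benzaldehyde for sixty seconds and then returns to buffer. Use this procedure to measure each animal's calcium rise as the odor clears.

1. Move animals to an unseeded plate first. Adults loaded directly from OP50 are likely to give a flat average, because feeding can suppress the detectable response entirely. Stronger odor is unlikely to restore it.
2. Try separate batches at 0, 15, 30, 60 and 120 minutes off food, and adopt the shortest reliable wait. The necessary time is unknown, and labs disagree about the effect, so this also checks that it applies here.
3. Log and match the time from lawn to stimulus. Filling the arena adds minutes without food.
4. Include odorless runs with buffer-to-buffer switches, because noise and the spontaneous activity of long-starved worms both produce peaks.
5. For ten or more animals per condition, compute (F − F₀)/F₀, taking F₀ from a fixed baseline window. Show individual peaks, the mean and the controls together, so that nonresponders remain visible.
6. Run starved wild types every session, since their response verifies the sensor and flow.
7. Test mutants both fed and starved, because lost feeding control can resemble heightened sensitivity.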